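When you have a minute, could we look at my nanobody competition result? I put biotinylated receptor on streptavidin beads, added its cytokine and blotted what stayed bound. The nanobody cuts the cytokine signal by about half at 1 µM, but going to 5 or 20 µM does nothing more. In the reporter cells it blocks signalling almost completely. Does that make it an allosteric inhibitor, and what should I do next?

It could be allosteric, but the plateau alone doesn't show that. A simple competitor should eventually displace all the cytokine, so first check whether the remaining half is bound to receptor at all. My best bet is cytokine sticking to the beads, which would also explain the nearly complete block in cells.

Repeat the pull-down with biotin-blocked beads lacking receptor, alongside receptor beads with no nanobody and with 5 µM. Preincubate the nanobody for 30 minutes, since prebound cytokine may leave very slowly, and use cytokine near its KD. Include a known blocking antibody if you have one, and a cytokine dilution series to check that the blot is linear. If the empty beads match your plateau, you have essentially complete inhibition. Blocking with 1% BSA, adding 0.05% Tween 20 and changing tubes at the last wash should reduce that background.

If the residual binding needs receptor, the next possibility is that some receptor can't bind the nanobody, because biotinylation or immobilisation has masked its epitope. That is most likely with random lysine labelling. Try forming the complexes in solution before capture, or use receptor biotinylated at a terminal AviTag.

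The third possibility is that nanobody and cytokine really do bind together, with the cytokine's affinity reduced. Signalling could still fail because the nanobody prevents recruitment of a second receptor chain, or because the cells see much less cytokine than your beads do. To test this, immobilise the nanobody, capture untagged or biotinylated receptor on a non-streptavidin support, and add cytokine, with a no-receptor control. Cytokine retention shows a ternary complex, provided the receptor is monomeric, since an Fc dimer could bind one partner on each arm.

If that is positive, use BLI or SPR to measure cytokine affinity at increasing nanobody concentrations. A shift that levels off, especially with faster cytokine dissociation, is good evidence for allostery. Until then, I'd describe it as a signalling antagonist that reduces cytokine binding.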